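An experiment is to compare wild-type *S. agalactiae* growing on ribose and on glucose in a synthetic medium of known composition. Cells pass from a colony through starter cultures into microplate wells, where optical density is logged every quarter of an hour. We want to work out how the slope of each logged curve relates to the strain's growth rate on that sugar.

Optical density counts all genotypes together. If a fraction f grows at rate m and the wild type at rate w, the slope of ln OD is (1 − f)w + fm. Recovering w requires keeping f small.

During g wild-type doublings, the odds f/(1 − f) multiply by 2^[g(m/w − 1)]. Any advantage therefore compounds with generations. Defined medium can give that advantage to mutants of FabT, the repressor of fatty acid synthesis, making them detectable within one to three overnights. This is known for only one background and one glucose recipe.

What we control is g, roughly log2(final OD/starting OD) summed over all defined-medium steps. An assay running from 0.05 to 0.8 costs four generations, while an adaptation overnight plus subculture can add ten or more.

It follows that starters belong in Todd Hewitt, where this selection has not appeared. Wash exponential cells twice in sugar-free defined medium, inoculate directly, and fit after one or two doublings.

Since g still exceeds zero, sequence *fabT* from starting and final populations. Estimate f as mutant peak height divided by the sum of both peak heights, remembering that fractions under about 15–20% may be invisible.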